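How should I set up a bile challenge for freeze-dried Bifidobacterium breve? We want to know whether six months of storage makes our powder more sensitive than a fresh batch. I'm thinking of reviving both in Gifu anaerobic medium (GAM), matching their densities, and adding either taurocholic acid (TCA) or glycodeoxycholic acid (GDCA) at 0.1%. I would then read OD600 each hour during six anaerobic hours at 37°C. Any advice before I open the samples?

Make sure your GDCA medium stays liquid before you commit the stored powder. GAM with 0.1% GDCA can gradually become solid. This is bench lore more than tested fact, and the reason for it is unresolved. If it happens, though, you can't mix or sample the cultures properly, and a difference between curves may have little to do with storage.

TCA at 0.1% and GDCA at 0.05% both work for six hours with Lactobacillus paragasseri JCM 5343. That makes them sensible starting doses, but no guarantee for B. breve or your reagent lots. I would proceed like this:

1. Make four media: plain GAM, GAM with 0.1% TCA, GAM with 0.05% GDCA and GAM with 0.1% GDCA.
2. Split each into an uninoculated tube and a tube with cells at your intended density.
3. Hold them anaerobically at 37°C for the full six hours, tilting every hour and comparing their flow with plain GAM. If only the inoculated tubes thicken, check both batches, and any other strain you test later.
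4. Keep 0.1% GDCA if it flows throughout. If it alone thickens, use 0.05%. If both doses thicken, try less or use plates.
5. Run the stored and fresh batches at the same chosen dose. Confirm that they pipette normally at the last reading, and look for precipitate, which would inflate OD600.
6. Report both salts' concentrations. With GDCA at half the TCA dose, you can still compare batches within each salt, but you can't treat the two challenges as equal.

If your specification demands at least 0.1% GDCA and the broth thickens, use MRS agar with 0, 0.1%, 0.25%, 0.5% and 0.75% GDCA. Incubate anaerobically at 37°C for five days, confirm growth on the bile-free plate, and compare the lowest concentration that stops each batch. You lose the time course that way, so if curves matter most, plan on 0.05% and run the pilot first.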